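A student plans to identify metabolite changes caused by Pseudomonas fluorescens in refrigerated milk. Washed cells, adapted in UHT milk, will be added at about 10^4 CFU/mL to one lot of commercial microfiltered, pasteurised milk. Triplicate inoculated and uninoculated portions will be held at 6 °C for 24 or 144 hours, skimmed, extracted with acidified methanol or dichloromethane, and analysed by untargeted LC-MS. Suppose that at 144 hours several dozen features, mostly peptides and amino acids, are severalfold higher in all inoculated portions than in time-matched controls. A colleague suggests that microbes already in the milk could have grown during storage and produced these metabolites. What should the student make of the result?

The telling detail is that the inoculated portions and time-matched controls come from the same lot of milk. Any resident microbes had the same starting numbers, temperature and time in both, so their growth alone cannot explain features that are consistently higher after inoculation.

For residents to be responsible, they would have to become much more active specifically when P. fluorescens was added. That is unlikely to contribute much here. Microfiltration followed by pasteurisation leaves very few viable cells, and most survivors grow slowly at 6 °C. The added strain starts at 10^4 CFU/mL, is adapted to milk and grows well in the cold, plausibly reaching roughly 10^7 to 10^8 CFU/mL in six days. At such densities, its secreted protease can break down casein, which fits the rise in peptides and amino acids. Washing the inoculum also limits carry-over from the starter culture.

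The student should attribute the increases to P. fluorescens and report them as changes consistent with its proteolysis of milk proteins during refrigerated storage.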